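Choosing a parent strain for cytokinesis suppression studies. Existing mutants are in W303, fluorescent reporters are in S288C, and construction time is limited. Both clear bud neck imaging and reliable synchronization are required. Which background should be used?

Use W303 and bring the reporters in by transformation. Your mutants are already characterized there, it synchronizes well, and adding a tag takes about two weeks. Amplify each tag and marker from the S288C reporter strain with 200 to 500 bp of flanking homology, then verify two or three independent transformants. Avoid crossing the backgrounds, because segregating modifiers can look just like suppression.

The main catch is that standard W303 carries a truncated bud4 allele. Bud4 stabilizes the split septin rings, so double rings can be faint or short lived even in otherwise normal cells. Sequence the locus in your stocks, since corrected derivatives circulate. If you need to score double rings, obtain a BUD4 W303 derivative and cross it to your mutants, or repair the allele directly. Keep the originals and test your key suppression result with both alleles early. When mitotic exit signaling is weakened, a suppressor can restore septin clearance and growth with either allele, yet timely division only with the truncation. This does not hold for every suppressor, so score clearance, ring constriction, division by flow cytometry and growth separately with each allele. W303 also carries ssd1-d, another possible modifier, so keep that constant.

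For imaging, use an ADE2 derivative or add adenine at about 100 mg/L to limit vacuolar autofluorescence. Check each tagged mutant against its untagged parent under restrictive conditions, as septin tags can worsen neck defects.

For synchronization, use MATa cells at an OD600 of about 0.2. Arrest for about two hours with alpha factor at 50 to 100 ng/mL for bar1 strains, or 5 to 10 µg/mL for BAR1 strains with a second dose after an hour. Confirm at least 90% unbudded cells, wash two or three times and release. Adding alpha factor back after budding limits the experiment to one division.

S288C is the better choice if you have only one or two easily rebuilt mutations and many reporters, or plan to screen the deletion collection. It has functional BUD4 and synchronizes adequately, but you would need to establish the mutant phenotypes and suppression again before relying on it.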